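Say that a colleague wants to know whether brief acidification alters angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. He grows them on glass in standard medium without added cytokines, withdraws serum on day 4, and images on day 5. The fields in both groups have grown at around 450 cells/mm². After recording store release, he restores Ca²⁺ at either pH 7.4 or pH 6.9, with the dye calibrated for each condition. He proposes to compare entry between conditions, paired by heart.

His comparison is sound. Plating becomes a concern when these fibroblasts grow sparsely on glass, where they are myofibroblast-like and show no measurable angiotensin II-evoked entry, or when one group is denser than the other. His cells have grown equally crowded in both conditions, comfortably above about 300 cells/mm². He should measure each rise from the level just before Ca²⁺ is restored, average the values for each heart and condition, and run his paired test. He can attribute a consistent difference to the change in pH.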